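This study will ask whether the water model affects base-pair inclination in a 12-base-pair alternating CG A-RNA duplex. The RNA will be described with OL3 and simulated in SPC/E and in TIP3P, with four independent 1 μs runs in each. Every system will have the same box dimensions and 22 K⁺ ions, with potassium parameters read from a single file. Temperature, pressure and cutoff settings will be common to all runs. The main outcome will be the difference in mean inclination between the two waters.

One potassium parameter file serves both waters, so the water model is the only thing that differs between the two arms. This matters because water models are usually loaded with their own matched ions. Under that practice, much of the higher inclination of an alternating CG duplex in SPC/E comes from the ion parameters, and they must be swapped in both directions before water can be credited. Here the ion parameters, ion numbers and box size are already shared, so a direct comparison answers the question.

The analysis will proceed as follows.

1. We will discard the same initial equilibration period from every trajectory and calculate inclination with the same program and helical-axis definition throughout.

2. We will exclude the two terminal base pairs at each end, where fraying can distort the measurement, and average over the central eight pairs in every retained frame.

3. We will reduce each trajectory to one mean. Neighboring frames are correlated, so the independent run will be the unit of analysis.

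4. For each water, we will report the average of the four run means and their standard deviation, s.

5. We will calculate the water effect as the SPC/E average minus the TIP3P average. Its standard error will be √(s₁²/4 + s₂²/4), where the subscripts denote the two waters.

6. We will name the potassium parameter set alongside the result, so that others can reproduce the conditions.

No further combinations of water and ions will be simulated. If the difference is within the replicate spread, we will report that no effect of water was resolved. If it clearly exceeds that spread, we will attribute it to the water model.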